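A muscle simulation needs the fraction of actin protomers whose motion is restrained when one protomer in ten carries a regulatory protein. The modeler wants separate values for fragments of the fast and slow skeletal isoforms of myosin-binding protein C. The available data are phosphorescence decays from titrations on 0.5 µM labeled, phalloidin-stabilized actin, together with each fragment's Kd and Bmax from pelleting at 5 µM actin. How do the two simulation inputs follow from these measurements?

Begin with the signal. Anisotropy falls from r0 to r∞ as the probes reorient. Treating that motion as wobble in a cone gives √(r∞/r0) = cos θ(1 + cos θ)/2, so each decay yields θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Now let v be fragments bound per protomer. If binding is random and each fragment restrains n protomers, the unrestrained fraction is (1 − v)^n. Assigning θ0 to free protomers and θsat to restrained ones gives

θ(v) = θsat − (θsat − θ0)(1 − v)^n.

The simulation input is therefore 1 − 0.9^n.

For small v, however, (1 − v)^n is approximately exp(−nv). The decays constrain only the product nv, so doubling v roughly halves n. A true n of 6 would become about 3, lowering the input from nearly half to about a quarter. Replication would preserve this bias.

Everything thus rests on knowing v in the optical sample. Apparent constants from 5 µM actin may not supply it, and may fail for just one isoform. Depletion must be accounted for, but that calculation still presumes transferable constants. The procedure follows from this.

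1. Cosediment each fragment at 0.5 µM actin, reproducing the optical label, phalloidin, buffer and temperature. Use 400 µl to provide the actin present in 40 µl at 5 µM.
2. Measure v across the complete titration and use only those values. Superimpose the extrapolated curves to test them. Evidence for failed transfer is slight and its cause unknown, so no standard correction exists.
3. Calculate θ and fit it against v. Accept cooperativity only if the curve clearly outperforms a line, which corresponds to n = 1.
4. Test for bundling, which the derivation ignores, using turbidity and FRET between separately labeled filaments. Include 20 mM MgCl2 as a positive control. FRET alone can overlook loose bundles.
5. Give the modeler θ0 − θsat and the approximate n separately, and carry the uncertainty in n into 1 − 0.9^n.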